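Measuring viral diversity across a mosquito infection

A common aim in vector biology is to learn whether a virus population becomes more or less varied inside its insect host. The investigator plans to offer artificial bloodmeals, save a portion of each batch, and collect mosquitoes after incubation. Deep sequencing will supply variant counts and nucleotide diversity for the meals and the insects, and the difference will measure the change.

Simple subtraction can exaggerate a loss or conceal a gain. For chikungunya virus in sheep blood, some batches yield excess low-frequency G>U calls that raise both measures, even when libraries are fragmented enzymatically. Other systems merit checking too.

Subsample every meal and the mosquito samples sequenced alongside it to equal depth. Calculate the frequencies of all twelve substitution types and compare them across samples. Treat a batch's diversity as suspect if its G>U stands out. When G>U is similarly low throughout, adopt the unfiltered meal as the baseline.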